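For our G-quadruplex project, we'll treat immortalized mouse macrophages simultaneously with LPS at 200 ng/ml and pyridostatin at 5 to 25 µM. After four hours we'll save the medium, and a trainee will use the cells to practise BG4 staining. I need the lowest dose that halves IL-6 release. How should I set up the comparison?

Cell death is the obvious concern, but your range stops at 25 µM, which these cells tolerate with LPS for that time.

You are also combining a drug with a stimulus, which can hide the molecular sign that the drug has acted. LPS can flatten pyridostatin's BG4 increase in just this way. To mislead you, though, the stain would have to be your evidence of activity. Your decision rests on IL-6, and cytokine suppression persists when the staining increase vanishes.

Use the ordinary design, with LPS plus vehicle as the reference for each co-treated dose. Match the solvent across wells, measure IL-6 by ELISA in three independent experiments, and choose the lowest dose that consistently gives half the reference value or less.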